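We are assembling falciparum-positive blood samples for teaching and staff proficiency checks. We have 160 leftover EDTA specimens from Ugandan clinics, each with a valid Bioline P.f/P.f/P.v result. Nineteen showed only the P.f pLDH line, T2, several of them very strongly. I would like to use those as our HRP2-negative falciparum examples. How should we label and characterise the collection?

Label those nineteen "malaria positive, species unresolved", and keep them out of the falciparum set, even as provisional members. A lone T2 appears to be what P. malariae and P. ovale usually produce on this cassette. Your proposed labels could therefore put the wrong species in the answer key. A dark band is no reassurance, since malariae can give a stronger line than a much denser falciparum infection.

First, enter each specimen's three lines separately in the inventory. Next, run PCR for falciparum, vivax, malariae and ovale, starting with the nineteen. Include every other specimen you intend to distribute, because an HRP2 line supports falciparum without excluding coinfection. Relabel from the PCR results, and test for hrp2/3 deletions only where falciparum is confirmed. Tell the source clinic about any ovale, so that the patient can be assessed for relapse prevention.

Not every laboratory finds this cross-reaction, and the ovale evidence is particularly slight. Check your own lots by working out how often T2 appears for each PCR-identified species separately.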